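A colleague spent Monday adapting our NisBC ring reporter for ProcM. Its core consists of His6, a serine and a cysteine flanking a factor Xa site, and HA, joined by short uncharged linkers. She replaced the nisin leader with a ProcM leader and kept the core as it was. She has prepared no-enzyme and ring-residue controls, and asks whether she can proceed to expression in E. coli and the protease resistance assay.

Yes, she can. Carrying a core over to another synthetase can fail when a tag does not suit the new enzyme, since tags are part of what it must modify. The known concern is highly charged FLAG beside the ring, which NisBC can accept while ProcM gives no cyclized product. Her core already carries HA and His6, the recommended starting pair for ProcM, and its linkers add no charge. Exchanging only the leader and enzyme was appropriate. She should express the constructs and compare digested with mock-digested samples as planned.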